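When does a negative entitle me to stop looking? I've been reading about tracing Listeria, where a PCR for one lineage marker decides which isolates get sequenced. Almost identical members of a clone can lack that gene, probably deleted by mobile DNA, so real matches are thrown away even though the reference isolate tests positive.

In Yersinia genomes, a database search can report the gene ail absent from all its carriers while finding a related species' copy. The reference sequence is probably too distant. In each case, success with one version of the target lends false authority to negatives from another.

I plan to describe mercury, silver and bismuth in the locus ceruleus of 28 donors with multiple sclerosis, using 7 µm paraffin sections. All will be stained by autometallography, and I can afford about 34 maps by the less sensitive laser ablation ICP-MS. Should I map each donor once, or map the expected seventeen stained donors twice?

The second option makes one recognisable feature the price of admission, so anything without it is never examined. Reactive inorganic deposits correspond to the marker gene, and ablation to sequencing. My positive staining control, like the related species' gene, proves only that the familiar form is detectable. I'd undercount metal-bearing donors, and duplicates wouldn't recover them. The match isn't exact, though, because ablation can't serve as final judge: it misses sparse deposits that stain.

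From the limited evidence, half or more of my unstained donors should map positive, most often for silver, probably because form matters more than detection limit. So I'll map all 28 once, spend the remainder on blanks, score the methods independently and report all four combinations. Where both are positive, the mapped metals are only candidates. I'll restain an adjacent section after potassium cyanide, with our usual cyanide precautions, reading lost grains as support for silver and persistent ones as mercury or bismuth.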